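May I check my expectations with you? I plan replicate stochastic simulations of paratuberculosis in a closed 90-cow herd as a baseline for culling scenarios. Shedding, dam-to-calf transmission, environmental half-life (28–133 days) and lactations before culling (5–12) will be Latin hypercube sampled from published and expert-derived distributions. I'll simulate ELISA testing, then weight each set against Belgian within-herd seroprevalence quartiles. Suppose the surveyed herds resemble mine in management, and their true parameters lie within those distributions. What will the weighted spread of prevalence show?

I start with what the weighting does: it favours parameter sets whose simulated ELISA results resemble the Belgian ones. If the herds are comparable and their true parameters lie within the sampled distributions, suitable sets should be available. Simulating the test also means I'm comparing apparent prevalence with apparent prevalence.

Could a match simply reflect inputs so narrow that they already dictate the output? That would require the unweighted runs to cluster around the field values. But half-life varies nearly fivefold and lactations more than twofold, with shedding and calf transmission varying too. Those effects compound over successive generations, and chance adds more spread among only 90 cows. I'd expect anything from fade-out to heavy infection, leaving the weights plenty to do. Plotting weighted and unweighted distributions together will show their contribution.

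I also wonder about extinction, since a closed herd cannot be reinfected by purchases. It would distort the comparison if extinct runs were counted against quartiles from positive herds only, but applying the survey's inclusion rule handles that.

So I expect the weighted seroprevalence to be narrower than the unweighted output and to approximate the Belgian median and interquartile range, probably with most herds low and a tail of heavily affected ones. True infection prevalence will be higher because ELISA misses many early infections. The spread will represent parameter uncertainty plus chance variation between herds. It won't identify each parameter uniquely, but it is a reasonable calibrated baseline for your culling scenarios.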